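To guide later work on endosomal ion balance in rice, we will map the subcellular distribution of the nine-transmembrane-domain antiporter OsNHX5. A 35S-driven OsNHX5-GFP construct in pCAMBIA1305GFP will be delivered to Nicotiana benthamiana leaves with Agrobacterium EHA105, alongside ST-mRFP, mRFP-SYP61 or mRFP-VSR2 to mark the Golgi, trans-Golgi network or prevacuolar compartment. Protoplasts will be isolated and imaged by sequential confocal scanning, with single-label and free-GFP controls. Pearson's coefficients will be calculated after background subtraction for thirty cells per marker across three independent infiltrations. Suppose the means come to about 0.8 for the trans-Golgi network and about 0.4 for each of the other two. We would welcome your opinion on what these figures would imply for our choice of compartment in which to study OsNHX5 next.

Pearson's coefficient describes how closely two intensity patterns vary together. A mean of 0.8 indicates strong correspondence with SYP61, while 0.4 indicates much weaker correspondence with the other markers. These values are not the fractions of protein in each compartment. Sequential scanning and single-label controls make bleed-through an unlikely explanation.

One concern is optical resolution. The plant trans-Golgi network often lies against Golgi stacks and also gives rise to prevacuolar compartments, so neighbouring signals overlap, and VSR2 itself cycles through the trans-Golgi network. These effects could readily produce coefficients near 0.4 for a protein confined to that network. To reverse the ranking, however, they would have to make a Golgi or prevacuolar protein match SYP61 far better than the marker of its own compartment, which is implausible.

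A second concern is that strong expression of a GFP fusion in tobacco could misplace a rice protein. Overloading a membrane protein usually causes retention in the endoplasmic reticulum or spillover towards the prevacuolar compartment and vacuole. That would tend to blur a preference for one compartment, whereas the preference here is clear. Endomembrane sorting is also broadly conserved among flowering plants, and the result fits the known endosomal location of the NHX5 and NHX6 class. An artefact large enough to change the choice is therefore unlikely.

The figures support choosing the trans-Golgi network, which also serves as the early endosome in plants, as the main compartment for the next work on OsNHX5. The values of 0.4 are compatible with proximity or minor pools, and neither establish nor exclude a function in the Golgi or prevacuolar compartment. A sensible next step is to measure luminal pH with a SYP61-targeted sensor in wild-type and OsNHX5-deficient rice, confirming the localisation in rice as that work proceeds.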